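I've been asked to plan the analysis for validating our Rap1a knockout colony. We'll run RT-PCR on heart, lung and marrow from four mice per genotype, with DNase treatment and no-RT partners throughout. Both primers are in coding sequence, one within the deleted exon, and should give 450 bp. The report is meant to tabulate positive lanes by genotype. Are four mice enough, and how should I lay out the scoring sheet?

Contaminating chromosomal DNA comes to mind first, but the DNase and no-RT partners already deal with it.

Before counting positives, though, I should ask what one is. At present it's anything of the right length. A tally made along a single axis merges whatever coincides there. Microbiologists undercount plasmids this way, when a circle opened by a nuclease runs onto a similarly sized linear plasmid and the gel shows just one band.

What could be sharing my band? Mouse Rap1a has two retrocopies, DNA versions of its spliced message lodged at other loci, and they're transcribed. They would push my knockout column towards positive, and I'd report a failed deletion. More mice would only repeat the error, since they'd carry the copies too.

I have to allow for true nulls giving 450 bp with clean controls, because the copies keep both primer sites. I'll stay with four mice for this qualitative check and spend the effort on identification. First I'll search the assemblies with the spliced mRNA, align the copies, and order an enzyme that cuts only the parent. Each product gets a digested and an undigested lane, and each gel gets pure parental product to confirm complete cutting. I'll also book sequencing for several knockout clones. The sheet will have separate columns for uncut band and parental fragments, and the verdict will rest on losing the fragments.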